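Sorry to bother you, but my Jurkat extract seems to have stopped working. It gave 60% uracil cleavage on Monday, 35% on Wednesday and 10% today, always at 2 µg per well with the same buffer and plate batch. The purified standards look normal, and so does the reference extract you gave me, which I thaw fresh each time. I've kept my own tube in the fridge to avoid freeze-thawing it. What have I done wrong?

Your extract has most likely lost activity in the fridge. Avoiding freeze-thaw was sensible, but proteins in crude extracts degrade and aggregate over days at 4 °C. The normal standards and reference show that your assay and technique are fine.

Discard that tube. If you have any of the same preparation frozen, run 2 µg beside the reference. A return to about 60% or more would confirm the cause. Otherwise, make a new extract, keeping everything on ice and adding protease inhibitors just before use.

Include 10 to 20% glycerol, and keep the stock concentrated, ideally at 1 to 2 mg/ml or more, because dilute protein is less stable. Divide it that day into single-use aliquots of 10 to 20 µl, snap-freeze them and store them at −80 °C. Thaw one on ice for each experiment, dilute it just before loading and discard the leftovers.

Take your baseline from a thawed aliquot, so that every measurement follows exactly one freeze. If frozen aliquots also fade, compare your storage buffer with the one used for the reference.

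Repeat any measurements that matter from this week, including Monday's if the tube had already spent time in the fridge. And it's no bother at all.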